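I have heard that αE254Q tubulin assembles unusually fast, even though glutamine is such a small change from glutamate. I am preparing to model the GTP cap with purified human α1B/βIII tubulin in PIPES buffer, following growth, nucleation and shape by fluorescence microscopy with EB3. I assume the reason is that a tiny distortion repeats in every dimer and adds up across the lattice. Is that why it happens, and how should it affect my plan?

Your explanation is plausible, but it has not been established. The behaviour itself is clear. Compared with wild type, αE254Q adds subunits about one and a half times as fast, nucleates almost three times as fast and, with EB3, grows more curved. It does so while resisting catastrophe and binding EB3 uniformly, just as you would hope a cap model would.

It is also clear that combining 20% αE254Q with 80% αE254N brings growth, nucleation and straightness essentially back to normal. On your account, the second mutant would interrupt a repeated perturbation that the lattice otherwise amplifies. But αE254N grows slowly by itself, so a fast protein and a slow one might simply balance. Either would explain why mixing works, and your plan is the same under both.

First, purify the two mutants and determine their concentrations accurately. They are incorporated in roughly the ratio you provide, so your pipetting sets the lattice composition.

Next, prepare seeded reactions in your PIPES buffer with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP, adding 40 nM fluorescent EB3 to see the decoration. Stay at that ratio. As little as 5–10% Q abolishes the segmented EB3 binding of pure N, but going beyond 30% restores curved, discontinuous growth. At 20%, expect straight, evenly coated microtubules, most with 13 protofilaments.

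Then measure plus-end speeds from kymographs and trace the filaments for shape. Count newly appearing microtubules in reactions without seeds, using the same proportions, to obtain nucleation rates.

When you write it up, offer both explanations as possibilities and call the material a cap mimic, since assembling normally does not prove that its structure is native. You do not need to settle the mechanism before starting, so add αE254N to your next purification and run the experiments with the 20:80 mixture.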